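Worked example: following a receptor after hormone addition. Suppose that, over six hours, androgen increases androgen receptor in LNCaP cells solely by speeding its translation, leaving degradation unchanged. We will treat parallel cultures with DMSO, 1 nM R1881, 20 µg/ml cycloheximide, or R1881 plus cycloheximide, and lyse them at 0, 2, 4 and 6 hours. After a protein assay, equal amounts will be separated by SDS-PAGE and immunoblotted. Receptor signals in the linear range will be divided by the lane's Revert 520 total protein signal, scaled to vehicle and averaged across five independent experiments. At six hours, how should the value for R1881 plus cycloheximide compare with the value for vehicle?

The value for R1881 plus cycloheximide should be clearly below vehicle, and about the same as for cycloheximide alone.

In vehicle-treated cells, synthesis replaces receptor as it is degraded, so the level stays roughly steady and is defined as 1. Cycloheximide at 20 µg/ml stops nearly all translation, including both basal synthesis and the extra synthesis that androgen would cause. Because we have supposed that R1881 leaves degradation unchanged, the existing receptor decays at the same rate with or without hormone. Taking a rough half-life of three to six hours, about a quarter to a half would remain at six hours.

Cycloheximide also stops the synthesis of other proteins, so could a shrinking total protein reference hide this fall? That would require bulk protein to disappear about as quickly as the receptor. Most cellular protein mass has a half-life of a day or more, and LNCaP cells grow slowly, so six hours should leave protein per cell only roughly 10–20% below vehicle. A true value of 0.40 per cell would then read as about 0.44–0.50, still far below 1. Both cycloheximide groups share this small shift, so it does not affect their agreement.

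The expected order at six hours is therefore R1881 alone highest, vehicle next, and the two cycloheximide groups together at the bottom.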